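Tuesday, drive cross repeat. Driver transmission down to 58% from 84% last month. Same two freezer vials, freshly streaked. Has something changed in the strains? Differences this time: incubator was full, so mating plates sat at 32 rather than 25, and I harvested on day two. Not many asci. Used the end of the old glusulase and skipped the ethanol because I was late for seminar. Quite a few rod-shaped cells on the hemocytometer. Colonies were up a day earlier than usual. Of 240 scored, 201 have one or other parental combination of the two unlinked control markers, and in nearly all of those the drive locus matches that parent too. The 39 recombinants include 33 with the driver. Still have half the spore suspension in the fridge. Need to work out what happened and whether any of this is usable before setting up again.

The strains are probably fine. I most likely plated unmated parents along with the spores. Mating and sporulation are poor at 32, day two was early, and old glusulase without ethanol would have let vegetative cells survive. That fits the rods and early colonies.

Unlinked markers should give half recombinants, so my 39 imply only about 78 real spores, leaving roughly two thirds of the colonies as carryover. A near equal mix of parents would pull transmission towards 50%. Among the recombinants, which must have gone through meiosis, it is 33/39, or 85%, matching last month.

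I'll discard the 58% and keep the 85% as supporting evidence only, since the 95% interval is about 70 to 94% and the temperature differed.

Today I'll treat the remaining suspension with fresh glusulase, then 30% ethanol for about 15 minutes, wash, and check that the rods are gone or dead. I'll plate several dilutions, since colony counts will drop. About half recombinants and transmission back near 84% would confirm carryover.

For the proper repeat, I'll mate at 25 for three to four days, harvest only once asci are plentiful, and do both treatments. Each parent will also go through the prep alone, which should give almost no colonies. Only if a clean prep still shows weak drive will I recheck the stocks and dissect tetrads.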